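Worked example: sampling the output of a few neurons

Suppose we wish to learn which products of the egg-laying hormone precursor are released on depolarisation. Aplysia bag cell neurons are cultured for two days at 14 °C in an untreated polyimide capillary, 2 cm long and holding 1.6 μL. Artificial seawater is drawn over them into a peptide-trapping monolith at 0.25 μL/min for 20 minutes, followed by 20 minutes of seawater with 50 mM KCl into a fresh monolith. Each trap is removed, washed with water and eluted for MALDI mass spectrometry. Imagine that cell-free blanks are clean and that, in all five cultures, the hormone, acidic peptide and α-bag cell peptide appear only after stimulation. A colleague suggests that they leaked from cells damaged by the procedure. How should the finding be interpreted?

Let's ask what could damage these cells, and when we would see it. Flow is the first candidate. A volume of 1.6 μL over 2 cm gives a bore of about 320 μm, so the medium moves at roughly 50 μm per second, with a wall shear stress near a millipascal. We would need orders of magnitude more to tear membranes. Also, the first collection uses the same flow for the same time and exchanges about three capillary volumes. Cells leaking because of culture or perfusion should have put peptides into that first trap.

Could the switch itself hurt them? Adding 50 mM KCl raises seawater osmolarity by at most about a tenth, which these neurons should readily tolerate for 20 minutes. A knock while changing traps is conceivable, but it would have to rupture cells in all five cultures, when setting up the first trap caused no detectable leakage in any. The peptides are also packaged in dense-core vesicles, so a mildly leaky plasma membrane would not readily free them. Washing and elution cannot extract the neurons, because we remove the traps first.

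Depolarisation, meanwhile, opens calcium channels and drives those vesicles to fuse, delivering just these processed products of the precursor.

So we interpret the finding as depolarisation-evoked release of egg-laying hormone, acidic peptide and α-bag cell peptide, with damage an unlikely explanation. Basal release was below detection, and other products may have escaped detection too. Calcium-free stimulation could establish calcium dependence, but our conclusion does not require it.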